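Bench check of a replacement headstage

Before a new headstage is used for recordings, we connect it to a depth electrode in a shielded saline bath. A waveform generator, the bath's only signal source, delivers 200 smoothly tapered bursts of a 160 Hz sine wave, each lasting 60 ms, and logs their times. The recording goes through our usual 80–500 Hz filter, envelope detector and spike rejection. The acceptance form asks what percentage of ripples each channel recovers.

1. Match the detections to the generator log and count every match as a ripple. In brain recordings, frequencies must first be measured on the unfiltered trace, because brief gamma bursts below 80 Hz can leak through the filter and pass for ripples. Here every burst is generated at 160 Hz and the bath has no slower source, so the label is already known.

2. Allow only one match per burst on each channel. An envelope can cross threshold twice, and counting both crossings would overstate recovery.

3. Divide the matched count by 200 and multiply by 100. Do this channel by channel, because an average can conceal one faulty input.

4. List unmatched detections as false positives. Nothing was delivered at those times, so they point to noise, a loose connection or a threshold set too low.

5. Enter the percentages with the burst amplitude and detector threshold. Recovery depends on both settings, and the next person will need them to repeat the check.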